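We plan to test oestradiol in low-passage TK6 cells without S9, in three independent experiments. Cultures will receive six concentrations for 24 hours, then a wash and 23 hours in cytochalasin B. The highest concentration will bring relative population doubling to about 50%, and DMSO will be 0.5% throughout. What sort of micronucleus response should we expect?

Most people would ask whether you are dosing high enough, but halving population doublings already takes you to the accepted limit.

My concern is that you are giving impaired cells only as long as healthy ones need. Until enough time has passed, a sluggish response and a missing response give the same reading. Protein chemists see this when weakly interacting variants remain clear for hours before forming droplets, probably through slow nucleation, and are written off after an early look.

Your treated cells are the sluggish variants. Oestradiol makes them accumulate in G1, and a cell must divide to produce a micronucleus. Probably too few will reach mitosis before you remove the hormone, although that explanation is unproven. You may well get a flat concentration response, which would look like a convincing negative because the toxicity requirement was met.

Neither that toxicity nor your recovery day makes up for a short exposure. The evidence is narrow, but oestradiol can be negative after one day and positive from roughly 40 µM after two. Add a 48-hour exposure with closely spaced concentrations up to about 75 µM, since the second day adds little toxicity. Wash, give 23 hours in 4.5 µg/mL cytochalasin B, and harvest at 71 hours with time-matched controls. Withhold any negative verdict until this arm, your present one and a 4-hour arm are all valid and negative.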